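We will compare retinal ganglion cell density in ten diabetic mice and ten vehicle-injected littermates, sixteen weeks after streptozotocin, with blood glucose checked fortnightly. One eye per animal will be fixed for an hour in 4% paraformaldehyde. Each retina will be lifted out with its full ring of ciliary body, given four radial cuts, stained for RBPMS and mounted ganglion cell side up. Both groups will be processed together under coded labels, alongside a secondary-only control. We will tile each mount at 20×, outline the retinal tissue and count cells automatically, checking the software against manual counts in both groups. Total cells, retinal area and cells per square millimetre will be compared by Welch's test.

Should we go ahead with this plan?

The most obvious way for a density comparison to mislead is through its denominator. Diabetic retinas could differ in size, or swell or shrink differently during fixation and mounting, changing cells per square millimetre without any cell being lost. Reporting total cells and area alongside density will expose that.

Those totals depend on the whole retina reaching the slide. Peripheral tissue left in the eyecup would lower the count while raising mean density, because the periphery is sparsely populated. Lifting the retina with its full ciliary ring makes that loss unlikely, and outlining only retinal tissue keeps the ring out of the area measurement. Radial cuts destroy a few cells, but should do so similarly in both groups, and tiling the entire mount avoids the bias of choosing fields.

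Cells could also be present yet go uncounted if diabetes made them smaller or dimmer. Manual checks in both groups should reveal a software bias of that kind, while joint processing, coded labels and the secondary-only control address staining variation and background. A cell that lost RBPMS entirely would escape both counts, so the result strictly concerns RBPMS-positive cells, which is the normal scope of this method.

Fortnightly glucose readings will identify animals that never became diabetic or later recovered, and one eye per mouse keeps the observations independent for Welch's test. Any loss at sixteen weeks may be modest, so a nonsignificant result with ten per group would not establish that there is none.

I see no flaw that warrants extra work or animals. Go ahead with the plan as written.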